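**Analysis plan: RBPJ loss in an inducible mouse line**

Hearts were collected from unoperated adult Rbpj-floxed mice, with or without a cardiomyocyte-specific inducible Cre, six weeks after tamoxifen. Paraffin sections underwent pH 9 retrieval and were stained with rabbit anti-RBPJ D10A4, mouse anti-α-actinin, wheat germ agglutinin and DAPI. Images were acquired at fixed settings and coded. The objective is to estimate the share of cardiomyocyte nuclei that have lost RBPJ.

Negative nuclei can mislead when resting adult heart is stained with T6709, a clone whose tissue signal tracks Notch activation and largely misses the RBPJ present at rest. These sections were stained with Cell Signaling's D10A4, which detects total RBPJ. That concern does not apply, and ordinary scoring of the existing images will proceed.

1. An observer unaware of genotype will identify cardiomyocyte nuclei from α-actinin, cell outlines and DAPI.
2. One positivity threshold will be applied throughout, and a positive fraction will be calculated for each mouse.
3. Protein loss will be reported as 1 − (mean Cre-positive fraction stained ÷ mean Cre-negative fraction stained), with the mouse as the unit of replication.

Because laboratories have had mixed results with RBPJ staining, routine image review will confirm that the antibody performed as expected here. Controls should have well-defined nuclear signal with weak cytoplasmic staining, and non-myocytes should remain labeled in both genotypes. With those criteria met, reduced cardiomyocyte staining will be read as loss of RBPJ protein.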